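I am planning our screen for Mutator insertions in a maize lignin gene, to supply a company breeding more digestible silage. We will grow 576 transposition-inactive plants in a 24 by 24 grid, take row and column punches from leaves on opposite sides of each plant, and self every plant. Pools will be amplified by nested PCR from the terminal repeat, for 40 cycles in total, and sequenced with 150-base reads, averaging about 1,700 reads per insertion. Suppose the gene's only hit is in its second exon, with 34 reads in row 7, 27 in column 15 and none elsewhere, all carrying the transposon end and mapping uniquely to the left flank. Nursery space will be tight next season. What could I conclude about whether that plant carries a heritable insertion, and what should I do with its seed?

How weak is this hit? I have 34 + 27 = 61 reads against an average of 1,700, and 1,700/61 is about 28. My first suspicion would be a somatic insertion confined to a small sector, which might never reach the seed.

Does that fit my plants? It fits poorly. Transposition is inactive, so new sectors should be rare. The row and column punches also come from leaves on opposite sides, so a sector would have to reach both while remaining scarce in each. An inherited insertion would be in both automatically.

Could an inherited insertion give so few reads? Yes, because amplification differences compound. A product that multiplies 8% less per cycle ends at 0.92 to the fortieth power, or about 0.036 of the usual yield, which is roughly my whole deficit. That doesn't prove bias, but it means read count is a poor measure of how many cells carry the insertion.

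Could it be an artefact? The transposon end and unique mapping argue against mispriming or a paralogue. Contamination or misassigned barcodes would be unlikely to produce similar counts in exactly one row and one column, with none in the other 46 pools. The missing right flank leaves the insertion incompletely described, but the two flanks amplify independently and one can fail.

What would checking cost me? It needs no nursery space. A selfed heterozygote gives three-quarters carriers, so with normal transmission my chance of missing it in eight kernels is (1/4) to the eighth power, or 1 in 65,536.

So what do I decide? I conclude that the plant at row 7, column 15 very probably carries a heritable insertion, although transmission and any effect on digestibility remain unproven. I would keep its seed and give the family nursery priority, first confirming the junction in about eight kernels or seedlings by gene-specific PCR and sequencing. I expect about six to carry it.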